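Match your western blot standard to the lysate

On a western blot, a protein can migrate more slowly in whole-cell lysate than it does when purified. It is therefore unsafe to read an offset from the pure standard as evidence of a different, modified or unprocessed protein. In Escherichia coli whole-cell lysates, the roughly 15 kDa fimbrial subunit CfaB consistently runs above CfaB from purified fimbriae.

Use purified protein mixed into lysate as your positional reference, and run the pure standard beside it. For CfaB, mixing brings the standard to about the position of the native band. Choose a lysate that lacks the target, so that native protein cannot be mistaken for the added standard. Match its buffer and cell density to your test samples, mix 1:1 with 2x Laemmli buffer, and load equal volumes. Use the same amount of purified protein in both standard lanes, with 500 ng as a starting value. Include the negative lysate without added protein to reveal background bands.

Something in the lysate sample slows CfaB, but the component and mechanism are unknown. SDS-PAGE mobility only approximates mass, and salt, lipids, detergent and sample load can all alter it. A matched mixture accounts for the shift whether it comes from a cellular component, the suspension buffer or the total load.

To check a different system, compare the test band with the standard run alone and in target-negative lysate. Alignment with both means the pure standard suffices, alignment only after mixing means you should use the matched reference, and a persistent offset calls for investigating tags, processing or antibody specificity.

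The CfaB offset holds across diverse enterotoxigenic E. coli isolates on 12% Mini-Protean TGX gels. Other proteins, gel systems, lysate loads, cleared lysates and other organisms are untested, so treat a shift there as a possibility to control for. Tags and uncleaved signal peptides add real mass, which mixing will not remove. Loss of a band on gene deletion and its return on complementation establish identity even without a mixed standard, so the extra lane is helpful rather than essential.

The mixed standard costs only one lane and a little purified protein. By default, include it beside the pure standard from the first gel, and judge the position of your lysate band against the mixture.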